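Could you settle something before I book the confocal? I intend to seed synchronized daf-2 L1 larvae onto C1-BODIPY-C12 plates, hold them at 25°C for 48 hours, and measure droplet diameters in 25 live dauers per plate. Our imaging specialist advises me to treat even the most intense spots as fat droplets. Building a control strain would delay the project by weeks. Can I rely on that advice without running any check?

Yes, you can. Your conditions are the ones for which this is established. In day 0 daf-2 dauers fed that dye from L1 at 25°C, the intense spots are mainly lipid droplets. The pattern survives in daf-2; glo-4 animals, which have no gut granules, so rejecting intense spots as granules would cost you real droplets. Save a stage-matched glo-4 comparison for a change of age, background or protocol, when you would need to see whether the pattern still persists. Book the microscope, image at 48 hours, and measure the intense spots as droplets.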